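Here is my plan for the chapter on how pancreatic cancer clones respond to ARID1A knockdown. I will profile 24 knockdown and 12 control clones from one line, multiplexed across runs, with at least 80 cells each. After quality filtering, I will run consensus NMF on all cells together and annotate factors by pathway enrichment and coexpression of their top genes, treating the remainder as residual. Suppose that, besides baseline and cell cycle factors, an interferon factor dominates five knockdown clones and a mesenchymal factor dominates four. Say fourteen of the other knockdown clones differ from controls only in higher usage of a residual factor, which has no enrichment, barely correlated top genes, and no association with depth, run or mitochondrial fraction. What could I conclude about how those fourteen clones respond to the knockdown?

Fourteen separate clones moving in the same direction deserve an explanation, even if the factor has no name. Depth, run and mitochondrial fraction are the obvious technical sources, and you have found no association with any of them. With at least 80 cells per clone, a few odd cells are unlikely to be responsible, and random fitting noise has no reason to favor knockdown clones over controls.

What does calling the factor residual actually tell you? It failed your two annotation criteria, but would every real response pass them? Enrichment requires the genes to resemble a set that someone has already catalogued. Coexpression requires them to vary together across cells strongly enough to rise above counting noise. A response that made cells less alike could fail both tests. ARID1A helps regulate chromatin, so reducing it might let one cell misexpress one handful of genes and its neighbor another. With few factors available, NMF could place all those genes together, although they share no pathway and rarely appear together. Higher usage would then indicate greater variability, and discarding the factor would hide the knockdown's commonest effect. Poor correlations alone cannot establish this, since sparse counts also obscure small uniform changes.

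The idea makes two predictions that you can test in your existing data. Cells with the highest usage should resemble one another unusually little, and a clone's median usage should rise with its cells' distance from their own average profile. Judge both against null factors obtained by permuting each gene across cells and refitting at the same rank. Repeat the comparison within the knockdown arm after matching depth, because shallow counts also create scatter.

I would present the fourteen as possibly responding through increased transcriptional variability, with no common state demonstrated, and adopt that description in the chapter only if both predictions hold.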